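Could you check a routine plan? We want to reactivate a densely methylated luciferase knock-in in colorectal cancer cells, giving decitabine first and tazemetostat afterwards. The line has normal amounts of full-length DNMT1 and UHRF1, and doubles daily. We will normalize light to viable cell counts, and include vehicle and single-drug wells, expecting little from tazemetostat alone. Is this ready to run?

Most people would worry that decitabine slows growth and so dims the wells, but your viable counts cover that.

I also looked at your assumption that a methylated gene is firmly shut. When cells are engineered to weaken one function, others carried by the same protein can fail unnoticed. With scarce, truncated DNMT1, inhibitors of EZH2, EED or class I HDACs alone can raise a reporter tenfold or more without demethylating it, probably because the protein no longer recruits repressors well.

That requires compromised DNMT1, however, and yours is whole and normally abundant. In such cells, densely methylated genes respond only weakly to these inhibitors, and demethylation generally has to come first. Your drug order and your expectation both suit the line, so run the plan as written.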